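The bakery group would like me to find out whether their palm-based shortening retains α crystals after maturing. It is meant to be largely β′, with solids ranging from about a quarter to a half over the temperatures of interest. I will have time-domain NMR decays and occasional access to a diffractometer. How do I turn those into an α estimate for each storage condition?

I know the standard Gaussian, fixed-sinc and liquid model invents α in β/β′-rich cocoa butter, around a fifth of the signal. Whether palm fat behaves likewise needs checking, especially at these low solids.

I'll start with shortening that diffraction shows to be α-free, across my temperatures and solids range, plus an α-rich preparation. If the standard model gives almost no α for the former and mostly α for the latter, it stays.

Otherwise, I'll try a distribution fit on the same controls, though its benefit is unproven outside cocoa butter. That takes about 100 µs of free induction decay and a CPMG train covering the liquid, with only non-negative amplitudes free. Linear grids supply α (20 of exp[−½(t/T)²], T = 11–13 µs) and β/β′ (40 of exp[−½(Bt)²]·sin(At)/(At), A = 0.145–0.190 µs⁻¹). I'd refine B from 0.06 µs⁻¹, then pin it. Logarithmic grids of 100 exponentials each supply further β/β′ (17–45 µs), semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s).

Should that pass, I'll quote normalised class totals as semi-quantitative. If neither passes, I'll measure by diffraction.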